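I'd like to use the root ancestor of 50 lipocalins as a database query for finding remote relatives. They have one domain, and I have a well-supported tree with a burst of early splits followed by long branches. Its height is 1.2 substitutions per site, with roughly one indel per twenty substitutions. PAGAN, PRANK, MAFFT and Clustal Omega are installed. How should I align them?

Having a good tree invites you to feed it to the aligner, although you need only one of the many ancestors that will result. Better information can improve a heuristic's overall performance while spoiling a particular answer. If that answer is your root, you will search with wrong or surplus residues and may miss the relatives you want.

Which programs suffer is known from simulation, and remains unexplained. In families like yours, the correct guide tree harms PAGAN and Clustal Omega near the root despite helping elsewhere. It helps PRANK at every depth, but MAFFT's thorough modes still recover the deepest ancestors better.

Use MAFFT L-INS-i (`--localpair --maxiterate 1000`), and make a second alignment in PRANK with your tree. Leave both untrimmed, and run marginal reconstruction with likelihood-based indel inference on that tree. Take the MAFFT ancestor as your main query, and be wary of hits that depend on stretches where the two ancestors disagree.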